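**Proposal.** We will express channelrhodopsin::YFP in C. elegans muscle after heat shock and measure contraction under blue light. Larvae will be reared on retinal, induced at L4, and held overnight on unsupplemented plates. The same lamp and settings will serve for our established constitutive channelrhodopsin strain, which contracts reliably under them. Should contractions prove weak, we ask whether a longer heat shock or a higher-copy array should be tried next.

**Review.** Most readers would question the light intensity, but these settings already drive the same opsin in your established strain.

My concern is that a required partner is withdrawn before its protein exists. If the leftover supply decays during the wait, making more protein merely adds empty copies. Your channelrhodopsin may appear after the retinal has gone, so both proposed fixes could fail, and you might abandon a sound construct.

With heat-shock-induced Arch, feeding only beforehand gives essentially no paralysis. Free retinal probably becomes inadequate within some 6 hours, and Arch takes around 12 to reach full effect. Those timings need rechecking for your opsin. Before altering expression, return fluorescent animals to 500 µM retinal for 3 hours, the time existing Arch needs to load, and retest beside continuously fed and never-fed groups. Stronger contractions would point to missing cofactor, in which case keep feeding retinal throughout the night after induction.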